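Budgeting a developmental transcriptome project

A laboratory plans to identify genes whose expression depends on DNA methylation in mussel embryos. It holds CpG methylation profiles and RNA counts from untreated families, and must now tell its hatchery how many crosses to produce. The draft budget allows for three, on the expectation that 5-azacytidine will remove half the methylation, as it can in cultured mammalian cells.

The expected halving is borrowed from mammals, and the whole budget rests on it. In invertebrate embryos, cytidine analogs may cause severe defects yet remove little or no methylation. First compare several inhibitors, including zebularine (10–100 µM) and the non-nucleoside GSK-3484862 (5 µM), against solvent in at least three crosses. Measure methylation by sequencing, and select the lowest reliably effective dose that preserves gastrulation and patterning. Confirming its loss, d, with 80% power takes about 8(s/d)² + 2 crosses, where s is the standard deviation of paired differences. If d only equals s, order ten.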